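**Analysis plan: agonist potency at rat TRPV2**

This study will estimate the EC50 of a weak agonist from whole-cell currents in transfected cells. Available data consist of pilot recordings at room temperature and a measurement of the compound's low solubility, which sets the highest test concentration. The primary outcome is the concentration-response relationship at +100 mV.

We will analyze only cells primed by one agonist-free heat ramp to about 60 °C and then kept at 42 °C throughout dosing. Both conditions are required because sensitized responses at room temperature can keep rising for minutes, which distorts the fit.

Plateau currents, minus the primed 42 °C baseline, will be fitted to I = Imax/[1 + (EC50/c)^h], where c denotes concentration and h the Hill coefficient. Since support for this procedure is sparse, we will inspect every plateau. The EC50 will be labeled apparent under these conditions, or unresolved if the curve ends steeply.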